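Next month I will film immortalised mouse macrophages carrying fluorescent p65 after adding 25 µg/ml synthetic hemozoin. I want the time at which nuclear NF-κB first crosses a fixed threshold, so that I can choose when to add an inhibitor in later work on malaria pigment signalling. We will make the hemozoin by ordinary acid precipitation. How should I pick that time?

Pin down the stimulus before picking a time. A stronger signal can cross a fixed threshold sooner, and weight alone does not fix hemozoin's strength. Nanocrystals formed when acid goes in abruptly or unstirred elicit more chemokine mRNA than the same weight of parasite-sized synthetic crystals in one or more mouse macrophage lines. Whether NF-κB timing shifts in your cells is something to measure.

Prepare crystals by feeding propionic acid into stirred alkaline hemin over 20 minutes to roughly pH 4, followed by 18 unstirred hours at 70°C. Wash and dry them, and check under a scanning electron microscope that they are uniformly 0.8–1.0 µm. Film these and your ordinary preparation at 5, 25 and 50 µg/ml, adopting the verified crystals if the traces differ across repeats.

Next, film natural pigment at the same heme dose. Don't assume it will be weaker or slower, because for IFNγ-induced nitric oxide in mouse lines it can surpass acid precipitates of unspecified size. If the traces agree, schedule the inhibitor from the synthetic data. Otherwise, report the offset and use the natural pigment's timing.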